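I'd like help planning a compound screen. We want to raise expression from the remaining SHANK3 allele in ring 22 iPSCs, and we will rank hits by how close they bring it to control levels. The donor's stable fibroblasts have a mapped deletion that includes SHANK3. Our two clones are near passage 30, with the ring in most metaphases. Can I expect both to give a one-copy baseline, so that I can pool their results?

They may, but your records don't establish it. Ring 22 can persist in most metaphases for dozens of passages alongside cells that have lost it. More generally, iPSCs with rings can acquire new losses and gains, or replace the ring with a second normal homologue. Cells of that last kind would have two SHANK3 copies and could make a weak compound look like a rescue.

When you harvest cells to seed the screen, keep DNA from each clone and run a copy-number array with SNP probes. Compare it with the donor profile and at least 25–50 banded metaphases. At SHANK3, convert the calibrated log2 ratio L, measured against a two-copy reference, to mean copies with 2 × 2^L. Your intended baseline is L near −1. Examine the rest of chromosome 22 for changes and homozygosity, and look for trisomy 12 or 17.

Pool the clones if both match the donor. Otherwise, try relabelling the changed clone from its array and analysing it separately, and replace it with a verified clone if SHANK3 is no longer single-copy.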